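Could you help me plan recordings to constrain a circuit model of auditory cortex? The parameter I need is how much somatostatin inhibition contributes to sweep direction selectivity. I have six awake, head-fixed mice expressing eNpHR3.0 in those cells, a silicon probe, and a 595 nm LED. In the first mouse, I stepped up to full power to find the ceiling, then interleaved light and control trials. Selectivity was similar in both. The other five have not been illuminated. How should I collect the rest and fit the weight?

Keep that first mouse out of the fit for now. Strong interneuron silencing can abolish sound responses and leave cortex irreversibly bursty. Both trial types would then sample a disrupted circuit, pulling your weight toward zero. Without a recording from before the power steps, its null is unresolved.

In each remaining mouse, record spontaneous activity and sweep responses before any light. Give brief pulses in silence, starting dim, and keep the first intensity that clearly raises firing. Aim for 100 × (on − off)/off of 25–100%, since brightness alone does not tell you silencing strength.

Then interleave trials. Subtract each condition's own 200 ms presound baseline, set negative responses to zero, and calculate |U − D|/(U + D) from the upward and downward responses. Model the manipulation as partial suppression.

The lasting change is unquantified, and labs differ in what they see with bright light. Check your own animals by comparing light-off rates, burstiness, and evoked responses before calibration, after it, and at the end. Fit the sessions that stayed stable.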